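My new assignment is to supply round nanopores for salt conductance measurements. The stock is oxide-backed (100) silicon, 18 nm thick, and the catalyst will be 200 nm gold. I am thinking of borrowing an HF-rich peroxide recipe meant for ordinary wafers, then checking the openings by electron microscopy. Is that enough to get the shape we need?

In a film this thin, at about 19 M HF, peroxide determines whether the micrographs show pores or slits. At 155 mM, gold moves laterally, probably staying attached as it goes, and leaves hairline cuts up to micrometers long. An HF-rich recipe therefore guarantees me nothing.

Consistently round pores take about 20 mM, and I should still anticipate some tracks. With full precautions against this potentially lethal acid, I will etch for 60 seconds in fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume.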